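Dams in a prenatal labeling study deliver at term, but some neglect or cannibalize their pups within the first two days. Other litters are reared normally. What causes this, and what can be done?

The usual cause is disturbance or inexperience, especially in first-time inbred mothers. Use proven or outbred dams, provide nesting material and a quiet rack, and avoid cage changes from two days before birth until about five days after.

The other main possibility is that the label has weakened the pups, since dams reject those that feed poorly. Suspect this if losses track with dose, injection frequency or embryonic day, since a schedule tolerated on one day may fail on the next. With repeated EdU, pilot fewer injections, such as four 6 hours apart instead of six 4 hours apart. Otherwise, reduce to one low pulse or replace EdU with BrdU.

Vehicle-injected controls separate the two, because similar losses there point to handling or husbandry. Look through the cage for milk spots on the first day, and move vigorous but unfed pups promptly to a foster dam with a litter of similar age. If they fail there too, suspect the pups.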